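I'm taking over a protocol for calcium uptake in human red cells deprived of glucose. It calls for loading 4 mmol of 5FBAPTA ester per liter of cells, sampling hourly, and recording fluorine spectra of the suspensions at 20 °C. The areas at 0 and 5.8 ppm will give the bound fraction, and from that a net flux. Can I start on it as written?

Those two positions describe the chelator as it behaves in simple solution, and I'm assuming that they cover everything in a crowded cell. When association changes a target's signature, a measurement built around the original signature passes over it. Motif searches have this trouble. Two transcription factors packed closely on DNA can prefer a sequence unlike two copies of their usual site, so a common arrangement gets called absent.

Here the altered form appears to be a complex of calcium, chelator and protein, probably hemoglobin. At 20 °C its resonance is so wide that I'd see two tidy peaks and suspect nothing. Since it carries something like a third of the chelated calcium, an apparent bound fraction of 20% would be nearer 27%, and my flux would be too small.

The readout has to change. I'll wash each sample in calcium-free saline, freeze-thaw it and record a relaxed spectrum at 37 °C. With free area F, bound area B and the broad area P near 7.3 ppm, the fraction is (B + P)/(F + B + P). Spiking the lysate with a known amount of the potassium salt will give total chelator. The one-third figure rests on thin evidence, so I'll fit P at every time point.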